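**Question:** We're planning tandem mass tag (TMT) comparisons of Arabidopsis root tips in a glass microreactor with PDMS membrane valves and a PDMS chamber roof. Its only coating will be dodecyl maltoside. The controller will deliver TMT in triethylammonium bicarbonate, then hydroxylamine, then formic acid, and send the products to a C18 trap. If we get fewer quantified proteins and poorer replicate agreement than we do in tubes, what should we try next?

**Best answer:** Many people would suspect a protein coating of using up the tag, but dodecyl maltoside has no amines to compete with your peptides.

I'd look at the fact that automating this recipe also changes the materials it touches. Reagents chosen in a resistant container were never selected for their compatibility with soft membranes. Even a small reactive area can matter when all the sample has to pass it.

Your reactor is mostly glass, but every reaction sits under PDMS and leaves through a PDMS valve. Gas caught there could hold back a different fraction of each sample. You would see lower signals and extra scatter, and might decide that a root tip is too little material.

In PDMS chips, hydroxylamine and subsequent formic acid can cause bubbles and dark channels. One suggestion is that the quencher decomposes in acid. This is known from just one platform, so your hybrid needs its own test. Run the sequence without peptides in a spare unit, photographing the roof and valves at each stage.

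In a fresh unit, try Tris, which prevents the effect in those chips without a change of buffer. Program an addition of 200 mM Tris at pH 8 to reach 50 mM, an hour of shaking, and an equal volume of 10% formic acid. The chamber must accommodate about 2.7 times the labeling volume. If the suspicion is right, only the hydroxylamine unit should bubble or darken, and you should repeat the root tips with Tris.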